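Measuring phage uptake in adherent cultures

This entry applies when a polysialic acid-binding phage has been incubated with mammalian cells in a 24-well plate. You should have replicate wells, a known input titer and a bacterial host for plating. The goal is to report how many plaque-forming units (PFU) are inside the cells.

A quick rinse followed by lysis overstates uptake, because attached phage also makes plaques. Acid can damage cells without clearing it, and proteases give only partial inactivation.

1. Rinse twice with medium to remove free particles.
2. Apply fresh medium with 1 mg/mL polysialic acid three times, five minutes each, at 37 °C in 5% CO₂. This step matters most, since dissolved receptor competes phage off the surface.
3. Wash five times with PBS to carry released phage away.
4. Trypsinize briefly, spin at 400 × g for four minutes, and wash twice with PBS to limit carryover.
5. Free internal phage in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, for one hour at room temperature. Vortex for ten seconds before and after. Check beforehand that your phage tolerates this.
6. Always process matching wells without lysis, to measure what remains outside.
7. Report lysed PFU minus unlysed PFU, provided the latter is comparatively small.

Validation is narrow, so check that your cells strip to background after loading at 4 °C, which prevents entry.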